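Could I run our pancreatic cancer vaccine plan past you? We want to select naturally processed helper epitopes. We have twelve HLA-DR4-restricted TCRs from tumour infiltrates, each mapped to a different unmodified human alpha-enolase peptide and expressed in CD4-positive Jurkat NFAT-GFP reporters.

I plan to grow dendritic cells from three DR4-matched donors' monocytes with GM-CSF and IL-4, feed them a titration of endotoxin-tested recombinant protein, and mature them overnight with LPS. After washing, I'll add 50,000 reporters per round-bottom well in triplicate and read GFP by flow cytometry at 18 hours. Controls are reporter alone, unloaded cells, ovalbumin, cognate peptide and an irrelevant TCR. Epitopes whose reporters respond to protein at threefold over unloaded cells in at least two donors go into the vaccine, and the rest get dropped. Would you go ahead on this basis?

Feeding protein to dendritic cells and comparing them with unloaded cells works well for foreign antigens such as tetanus toxoid, because the unloaded cells contain none. We need to see whether our antigen behaves the same way.

Several other worries fall away quickly. The reporters carry CD4, the donors are DR4-matched, and cognate peptide will show whether each pairing works. Endotoxin is tested, and we add LPS anyway. The epitopes are unmodified, so recombinant protein need not carry citrulline or phosphate. Jurkat cells normally lack class II, making presentation between reporters unlikely.

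However, human alpha-enolase is an abundant glycolytic enzyme in the dendritic cells themselves. Cytosolic proteins reach class II compartments through autophagy, and dying cells in the culture supply more. Our unloaded cells may therefore already display the very peptides we want to identify.

Imagine an efficiently processed epitope that turns 25 percent of reporters green without added protein and 40 percent with it. It fails the threefold rule, while a poorly presented epitope rising from one to four percent passes. Those numbers are only illustrative, but they show how we could discard the best candidates. Using three donors will not help, since all make enolase, and ovalbumin-fed cells share the same background. Reporter-alone wells would reveal the raised signal, but could not distinguish natural presentation from recognition of something else on the donor cells.

I would not drop epitopes on this rule, and I am quite confident the risk is real, though I cannot say how many it affects. I would make one change, replacing the baseline with the same donors' dendritic cells depleted of alpha-enolase by knockdown early in differentiation, verifying depletion and preserved presentation of cognate peptide. We then count an epitope as naturally processed when either unloaded or protein-fed cells stimulate clearly above that baseline. Because knockdown is partial, any reporter that stays high remains unresolved rather than rejected.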